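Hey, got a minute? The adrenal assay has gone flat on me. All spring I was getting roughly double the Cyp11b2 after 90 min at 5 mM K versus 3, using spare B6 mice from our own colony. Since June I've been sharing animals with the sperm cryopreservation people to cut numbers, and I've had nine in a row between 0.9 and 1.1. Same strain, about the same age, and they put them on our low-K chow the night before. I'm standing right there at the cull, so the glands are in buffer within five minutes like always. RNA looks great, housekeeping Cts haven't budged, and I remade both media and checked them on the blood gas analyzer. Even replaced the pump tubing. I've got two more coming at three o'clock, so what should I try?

My best bet is sex. Sperm donors are all male, and 90 minutes at 5 mM K roughly doubles Cyp11b2 in female adrenal fragments but can leave male ones flat. Check whether your spring spares were mostly female.

At three, halve the glands and run each male at 3, 5 and 10 mM K, saving effluent for aldosterone. A response only at 10 suggests lower sensitivity, though more potassium may not rescue males. Also ask whether they actually ate the chow and whether housing, cull method or time differs from spring. Lower Cyp11b2 Cts in your 3 mM controls since June would point to a raised baseline.

The sex difference isn't firmly established, so confirm it. Tonight, put colony females and males on low-K chow, then run them side by side using your spring routine. If only females respond, switch back to females. If both do, suspect the donors' handling. If neither does, check the chow batch and chamber temperature.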